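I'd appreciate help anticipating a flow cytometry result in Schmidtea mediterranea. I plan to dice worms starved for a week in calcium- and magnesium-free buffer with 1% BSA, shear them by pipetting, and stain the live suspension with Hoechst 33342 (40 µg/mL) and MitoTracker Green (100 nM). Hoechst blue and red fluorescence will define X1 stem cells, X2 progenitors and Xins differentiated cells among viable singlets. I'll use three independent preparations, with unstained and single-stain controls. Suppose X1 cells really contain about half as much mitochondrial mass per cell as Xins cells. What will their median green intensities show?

MitoTracker Green was established as a mass indicator in mammalian cells, and it relies on the compared populations loading and retaining dye similarly. Mouse blood stem cells break that assumption by pumping it out, so efflux deserves consideration in planarian stem cells.

To distort a twofold difference substantially, export would have to be considerably stronger in X1 than in Xins. However, X1 cells are defined by bright Hoechst staining and replicated DNA, unlike the dim side population typical of strong efflux. Hoechst is also present at roughly 70 µM, hundreds of times the MitoTracker concentration, and would tend to compete for shared pumps. Neither point excludes export, but nothing here suggests that it dominates. A verapamil-treated aliquot would check this.

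Uptake can also depend somewhat on membrane potential, but both populations are viable and stained in the same tube, and this dye is comparatively insensitive to modest differences.

X1 cells should therefore show a lower median green intensity, roughly half that of Xins after subtracting each population's background, best measured in the Hoechst-only control. The distributions will probably overlap, with a broad spread in the heterogeneous Xins population.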